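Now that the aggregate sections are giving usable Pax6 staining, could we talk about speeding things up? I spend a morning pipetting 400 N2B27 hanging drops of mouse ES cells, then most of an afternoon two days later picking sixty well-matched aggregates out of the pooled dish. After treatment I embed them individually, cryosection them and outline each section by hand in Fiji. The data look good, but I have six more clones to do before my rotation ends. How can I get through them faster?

The biggest saving is to replace the drops with 96-well ultra-low-attachment U-bottom plates. N2B27 drops tend to form several unequal aggregates, while a round well gathers the cells into one, which should eliminate most of the picking.

1. Seed one or two plates per clone with a multichannel, using 40 microliters of N2B27 per well. Spin at 100 to 200 g for two minutes. On day 2, confirm one aggregate per well, exclude outliers by a preset size range and treat in the wells.
2. Embed ten to twenty aggregates per block, one block per clone and condition. Let them settle into one plane, and tint them with a little tissue dye so you can find them when cutting.
3. Stain in batches, each with a control, and image at fixed settings.
4. Have a Fiji macro blur and threshold DAPI, fill holes, run Analyze Particles and measure Pax6 within each outline. Check it against twenty sections you've already traced, and average sections by aggregate.

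First run one plate of your current clone beside a few drops, since the format can shift differentiation, and expand the other clones meanwhile. A whole drop's cells may make too large an aggregate, so try a quarter, half and all of your current number, and choose whichever matches the size you now pick. If Pax6 matches, do two staggered batches of three, each with the control. If it doesn't, keep the drops and select by size directly from the lids, before pooling lets them fuse.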